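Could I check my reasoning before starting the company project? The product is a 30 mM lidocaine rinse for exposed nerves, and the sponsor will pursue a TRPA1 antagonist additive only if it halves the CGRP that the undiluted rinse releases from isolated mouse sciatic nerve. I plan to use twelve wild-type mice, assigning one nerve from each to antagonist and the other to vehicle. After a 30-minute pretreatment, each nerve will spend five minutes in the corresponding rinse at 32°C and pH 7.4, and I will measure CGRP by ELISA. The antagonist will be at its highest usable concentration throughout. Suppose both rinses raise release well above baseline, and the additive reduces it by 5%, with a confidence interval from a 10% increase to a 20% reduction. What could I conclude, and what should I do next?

The interval excludes the sponsor's requirement, since the largest reduction it supports is 20% and the target is 50%. The issue is whether anything could make that a misleading verdict on the product.

Lidocaine at millimolar concentrations activates both TRPA1 and TRPV1, and at 30 mM it may also raise intracellular calcium through other routes. If these inputs converge on a release mechanism already near its ceiling, blocking one could change little. A diluted rinse or a TRPV1-deficient nerve might reveal a TRPA1 contribution, so the result would not show that TRPA1 is uninvolved. However, the sponsor specified the undiluted rinse, and any such redundancy is part of what the additive must overcome.

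Incomplete blockade is also possible, through poor penetration of the nerve sheath or an overwhelming stimulus. Yet the antagonist is already at its highest usable concentration, with 30 minutes of pretreatment and continued exposure. A challenge with a selective TRPA1 agonist could help explain the failure, but would not reverse it for this additive.

Could five minutes empty the releasable CGRP pool in both groups and conceal slower release with the antagonist? Possibly, but the amount released over that exposure would still not have been halved. Sodium channel block has not silenced the preparation, because both rinses raise release well above baseline. Pairing controls for differences between mice, and the interval is narrow enough that inadequate sample size is no explanation.

The experiment should therefore proceed as planned. Given the stated result, the conclusion would be that this antagonist, at its highest usable concentration, does not halve CGRP release caused by the 30 mM rinse in this preparation, although a small reduction remains possible. The next step would be to report that the criterion was missed and recommend stopping work on the additive, with no further experiments needed for that decision. Confidence would be high, provided the ELISA readings lie within the assay's working range, since saturation there could hide a real difference.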